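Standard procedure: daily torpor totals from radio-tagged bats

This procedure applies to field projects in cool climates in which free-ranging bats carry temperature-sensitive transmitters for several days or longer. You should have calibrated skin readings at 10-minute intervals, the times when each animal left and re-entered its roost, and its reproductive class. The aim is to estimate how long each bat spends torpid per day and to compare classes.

The result depends heavily on finding a truly warm reference. Days of continuous cold can put the mode inside torpor, and bats may fly before their skin reads warm. Modal and pre-emergence references can therefore both hide torpor, particularly in early-spring and post-lactating females, which distorts class comparisons.

1. Combine all valid readings from one bat's tracking period, because an individual day may lack any warm spell.

2. Set its cutoff at the 80th percentile minus 3°C, so that a percentile of 34°C yields 31°C. An upper percentile draws on warm readings at any hour.

3. Plot both values on every trace and compare cutoffs among classes. This check is essential because the percentile is warm only when more than about a fifth of the readings are. A cutoff in the twenties, or a long cold stretch classed as normal, signals failure.

4. Score torpor when two or more successive readings lie below the cutoff, so that isolated low values are ignored.

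5. Count each day from the final return until the next emergence, to cover the roosting period. Use midnight to midnight when the bat stays in overnight. Drop days missing over 60 minutes, since gaps can hide bouts.

6. Total the bout minutes for each day. Record the daily minimum too, because no cutoff affects it.

7. Retain bats that failed step 3, but label their durations as lower bounds. Simply dropping them could remove the heaviest users of torpor.

8. Reanalyze with a higher percentile, with different margins, and without those bats, and see whether the minima support the same class differences. These precautions are untested, but they help show whether conclusions rest on the cutoff.

Neither the percentile nor the margin has been physiologically validated, and skin can be as much as 6°C from core temperature. No percentile will fix a record that is cold throughout. A firmer threshold needs simultaneous core temperature or metabolic rate.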